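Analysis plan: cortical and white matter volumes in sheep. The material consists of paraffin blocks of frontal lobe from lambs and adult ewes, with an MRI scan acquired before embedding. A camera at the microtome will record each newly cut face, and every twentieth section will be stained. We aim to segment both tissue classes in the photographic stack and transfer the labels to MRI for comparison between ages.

The decisive step is to tune the lamp a few degrees away from Brewster's angle before collecting any series. Face-on images include tissue beneath the translucent wax. Exact Brewster illumination excludes that tissue but yields weak contrast and prominent knife lines, probably because reflection from the wax overwhelms light from the specimen.

1. We will orient the block's long axis horizontally and place a broad, uniform lamp and the camera to either side at arctan(n) from normal, where n is the refractive index. This is about 57°. A polarizer will pass the s-polarized reflection.
2. With both tissue classes exposed, we will raise only the lamp, aim it down at the block, and photograph the same face at several small offsets. The polarizer will stay in place.
3. We will select the strongest contrast with negligible buried tissue visible. Residual stripes are acceptable, since an offset that erases them also admits deeper anatomy.
4. We will fix the lamp and assign gray and white matter by anatomy. Their brightness order can invert, so any adjustment will require a review of the segmentation thresholds.
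5. We will use a telecentric lens and correct foreshortening with an affine transform fitted to a grid in the cutting plane. Frames will be aligned only by translation along the microtome's travel.
6. We will try both normalizing each column against its neighbors and masking the stripes' Fourier band while sparing the center. Each will be combined with median filtering, and the cleaner result retained.
7. MRI will be registered nonlinearly to the stack in 3D using modality-independent neighborhood descriptors, followed by 2D matching of sections. Small structures are expected to align less well.

The lighting has only qualitative support, and no universal offset exists. We will therefore inspect orthogonal views for smearing in depth and verify boundaries against stains, allowing that they may be less distinct than on MRI.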